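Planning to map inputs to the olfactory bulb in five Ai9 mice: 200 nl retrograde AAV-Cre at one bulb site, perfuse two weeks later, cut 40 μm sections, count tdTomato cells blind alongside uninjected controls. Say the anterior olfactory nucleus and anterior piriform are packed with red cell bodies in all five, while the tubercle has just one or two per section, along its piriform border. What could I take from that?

What stands out is that those few cells sit along the piriform border. The cortical cell layer runs from piriform into the tubercle with a transition that is hard to place exactly in a 40 μm section. With piriform packed with label, misplacing the line by a few cell widths would give you one or two apparent tubercle cells. A real tubercle projection of any size should also put cells well inside the structure, so these are most likely piriform neurons at the edge. You can check their position against a nuclear counterstain, but either assignment leaves the overall result intact.

The reporter makes that scarcity more persuasive. Very little Cre is needed to switch Ai9 on permanently, so even weakly transduced neurons should be bright, and your uninjected controls will reveal any background recombination. The dense labelling next door shows that delivery and retrograde transport worked in every mouse. Viral uptake does vary by cell type, but an almost empty tubercle is also what its anatomy predicts, since its output runs mainly to the ventral pallidum.

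You could conclude that the anterior olfactory nucleus and anterior piriform provide substantial direct input to the injected part of the bulb, while the tubercle provides little or none. Report the border cells separately with their locations, and don't treat them as evidence of a tubercle-to-bulb pathway.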